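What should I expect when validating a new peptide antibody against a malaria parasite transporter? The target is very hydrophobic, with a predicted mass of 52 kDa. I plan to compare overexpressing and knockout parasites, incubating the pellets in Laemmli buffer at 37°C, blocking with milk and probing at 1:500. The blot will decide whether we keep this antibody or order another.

Best answer: Your test of the antibody assumes that its target comes through a warming step intact. Standard temperatures are chosen for typical material, and unusually fragile molecules can drop out while everything else carries on. Methylation sequencing meets this with long DNA: the usual hot strand separation gives less library than a cooler recipe, probably because broken strands cannot be copied.

Here the fragile molecule may be your antigen. You hope for a band only in the overexpressor, perhaps near 40 kDa because membrane proteins can run fast. You could instead get two empty lanes and replace a perfectly good antibody.

Avoiding boiling isn't always enough. Even 37°C in Laemmli buffer can leave a very hydrophobic protein undetectable while other transporters give normal bands. Aggregation is the likely reason, though the evidence is sparse.

On your first attempt, digest both washed pellets with DNase I and mix with an equal volume of room-temperature 2× Laemmli buffer. Give half of each 45 minutes at room temperature and half the same time at 37°C. Load equally and include a long exposure. If a specific band appears only in the unwarmed overexpressor lane, keep the antibody and prepare this protein at room temperature.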